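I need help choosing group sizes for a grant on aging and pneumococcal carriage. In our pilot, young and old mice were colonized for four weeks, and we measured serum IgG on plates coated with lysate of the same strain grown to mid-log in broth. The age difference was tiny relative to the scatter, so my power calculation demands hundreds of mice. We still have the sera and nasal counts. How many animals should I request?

Remeasure the pilot sera before choosing a number. Carriage antibodies tend to recognize biofilm lysate better than broth lysate, so your coating may have shrunk the effect on which the calculation rests.

Confirm good biofilm formation by crystal violet staining, and add a strong former if your strain is poor. Harvest a washed 24-hour dish biofilm and a broth culture at an optical density of 0.3–0.5. Lyse them identically and coat each at 2 µg/mL. Titrate all sera around 1:1,000 on both, including naive controls of each age, and check the nasal counts for unequal exposure.

For each coating, estimate the animals per group as n ≈ 16 × (s/d)², where s is the within-group standard deviation and d is the difference to detect. This gives about 80% power at a two-sided 5% level. Halving d relative to s quadruples the requirement.

Evidence for the coating effect is limited, and no established factor can correct your old readings. Report both estimates, allow for pilot uncertainty, and specify the primary coating in the grant.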